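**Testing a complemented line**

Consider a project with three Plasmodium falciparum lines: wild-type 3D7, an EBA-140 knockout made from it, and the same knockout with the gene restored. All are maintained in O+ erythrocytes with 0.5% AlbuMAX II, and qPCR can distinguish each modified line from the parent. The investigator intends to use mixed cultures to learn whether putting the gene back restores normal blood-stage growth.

Most workers would compete each modified line against 3D7 in the maintenance medium and take a steady ratio as proof of rescue. However, an EBA-140 knockout can itself look almost normal in AlbuMAX, even though its ratio to wild type nearly halves every cycle in human serum. Failed and successful complementation would then look much alike.

Set up both pairings in two media at once, one containing 0.5% AlbuMAX II and the other 10% O+ serum that has not been heat-inactivated. Hold the erythrocytes and supplement lots constant. Adapt the three lines separately to each medium, for example for two cycles, then combine synchronized rings 1:1 in duplicate. Sample on mixing and at least every second cycle for five to eight cycles.

Obtain the modified line's fraction, p, by qPCR calibrated on known DNA mixtures. The cost, s, is minus the slope of ln[p/(1−p)] against 48-hour cycles.

Report all four costs, and judge rescue in a medium where the knockout clearly loses. Conclude that growth is restored if the complemented line's cost there is close to zero, with a narrow error.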